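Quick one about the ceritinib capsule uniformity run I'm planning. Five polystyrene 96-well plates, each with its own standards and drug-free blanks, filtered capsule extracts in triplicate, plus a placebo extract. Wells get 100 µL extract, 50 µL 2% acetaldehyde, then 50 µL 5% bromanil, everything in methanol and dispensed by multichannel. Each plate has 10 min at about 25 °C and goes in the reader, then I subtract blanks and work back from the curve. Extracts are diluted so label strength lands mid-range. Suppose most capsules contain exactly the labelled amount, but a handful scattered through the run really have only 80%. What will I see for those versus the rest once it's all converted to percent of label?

Ceritinib's secondary amine forms an enamine with acetaldehyde, and that reacts with bromanil to give the coloured product. Both reagents are in large excess at these strengths, so blank-subtracted absorbance follows the amount of drug.

Could wells that wait longer read differently if the colour is still changing? With a multichannel, the bromanil goes across a plate in roughly half a minute. Even if colour were still rising linearly at ten minutes, that would be only about 5% from first column to last, and less as the reaction levels off. Faking or hiding a 20% shortfall would take around two minutes' mismatch, or implausibly fast fading. Timing differences between plates cancel because each carries its own standards.

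So most capsules will cluster around 100% of label and the low handful around 80%, with scatter of roughly a few percent. The low ones will still sit comfortably on the curve and stand out in all three wells, whichever plate they're on. The placebo should read about zero.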